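Tagging the yeast wall-building enzyme Bgs1 with a fluorescent protein is meant to let you watch cells divide. I read that it also partly repairs division in cells lacking the anchoring protein Pxl1, possibly by stabilising the enzyme. Normal cells need no repair, so tagging both strains still understates the defect. A shared label needn't cancel out.

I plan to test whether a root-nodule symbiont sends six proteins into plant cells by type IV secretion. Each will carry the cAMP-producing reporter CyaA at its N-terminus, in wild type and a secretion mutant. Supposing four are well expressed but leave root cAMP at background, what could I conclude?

Again I would be trusting a common tag to cancel, when it can affect only one side. My mutant, like normal yeast, has nothing for the tag to change. Here the danger is hindrance rather than repair: blocked delivery in wild type would erase the difference, and I would discard real substrates.

In macrophage assays, some substrates are delivered efficiently only with C-terminal CyaA, despite the usual C-terminal signal, and proteins sharing a domain can favour opposite ends. For roots that is only a suspicion, but it makes those four inconclusive. I will build all six both ways and judge each orientation separately, looking for cAMP reproducibly above reporter-only background that drops in the mutant.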